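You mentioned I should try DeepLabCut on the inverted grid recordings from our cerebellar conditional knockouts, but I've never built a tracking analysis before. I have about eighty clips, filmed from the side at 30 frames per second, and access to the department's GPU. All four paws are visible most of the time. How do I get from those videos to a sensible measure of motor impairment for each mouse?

I'd use DeepLabCut to measure time spent still and hindlimb releases, with latency to fall alongside them. Don't count every dangling hindpaw as lost grip, or your controls could look impaired. Healthy mice climb about and sometimes hang by their forepaws, while ataxic mice that are still strong tend to hold on and pause. At 30 frames per second you can catch both, but quick slips and tremor will be poorly resolved.

First, score ten clips by hand, blind to genotype, to check that the measures capture what you see and to give yourself a reference. Then install DeepLabCut on the GPU machine and create a single animal project in its graphical interface. Label the four paws, nose, tail base and two ends of the grid on about 20 frames from each of 15 other clips, covering both genotypes and including releases. Leave hidden paws unlabelled. Train the default ResNet-50 network, aiming for a test error well below a paw's width, and watch some labelled videos. Expect a round or two of correcting outlier frames and retraining.

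Analyse all the clips and load the CSV files into R or Python. Trim each from inversion to fall, discard points with a likelihood below about 0.6, and interpolate only gaps of two or three frames. Calculate each paw's distance below the grid line, scaled to a known length. As starting rules, count a release when both hindpaws stay more than about 5 mm below their gripping position for at least six frames while the forepaws hold, and a pause when paws and tail base stay still for about a second. Tune these on half your reference clips so that normal steps are excluded, then test them on the rest. Tally grip losses leading straight to a fall separately.

Divide releases and still time by usable tracked time and pool trials to give one value of each per mouse. Check that missing frames aren't commoner in knockouts, and report weight and distance moved. Provisionally read more stillness and fewer releases as worse, but check against beam walking within each genotype, since fatigue or low exploration can look the same. If releases accompany early falls or weakness, they may be failures.

Left and right paws often get swapped in side views, so if that happens, apply the release rule to whichever hindpaw is higher. Allow a week or two overall. If tracking still disagrees with your eye, eighty clips are manageable by hand in BORIS.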